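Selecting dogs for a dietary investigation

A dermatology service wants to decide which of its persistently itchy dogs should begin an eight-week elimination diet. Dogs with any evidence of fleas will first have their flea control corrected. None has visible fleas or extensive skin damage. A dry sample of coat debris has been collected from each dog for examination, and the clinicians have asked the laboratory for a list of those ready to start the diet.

Coat debris accumulates from shed skin, household dust and, where fleas have fed, droppings of partly digested blood. A lightly infested dog may contribute only one or two droppings to a sample. Microscopy alone can miss roughly half of the detectable positives, sending those dogs into weeks of dieting with their fleas untreated. Wetting the droppings produces stains that tend to be easier to see.

Each sample should therefore be freed of hair and bloody crusts and halved while dry. One half is scattered on white blotting paper, given three drops of water, dried for ten minutes and tapped clean. The other is scanned completely in liquid paraffin at ×40 total magnification. Any reddish halo or dark red, comma-shaped or round particle sends the dog to flea control first. A halo alone also warrants a check for bleeding skin.

Only dogs negative on both examinations join the diet list, and even they are not proven free of fleas. True sensitivity is unknown, but tallying the methods separately will show their relative yield locally.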